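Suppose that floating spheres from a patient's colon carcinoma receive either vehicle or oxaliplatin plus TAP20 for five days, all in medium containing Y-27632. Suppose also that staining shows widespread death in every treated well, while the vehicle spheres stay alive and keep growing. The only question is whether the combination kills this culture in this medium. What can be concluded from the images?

Start with where dead cells come from. A vehicle well contains the background death due to handling, solvent and medium. A treated well shares those influences and adds the drugs. Therefore:

Treatment effect = dead fraction with the combination − dead fraction with vehicle.

This difference can mislead when the medium prevents a response. Y-27632 abolishes the core death that TAP20 alone causes in patient-derived colon spheres, so a difference near zero can conceal sensitivity. Results differ between labs, and anyone facing such a negative should check their own spheres grown with and without the supplement.

Here, however, the difference is clearly positive. The error just described hides killing, and this killing is in plain view. Both arms contain Y-27632, and the healthy controls show that the medium alone does not account for the death. Whatever might happen without the supplement, the answer in this medium would stand.

Calculate the dead fraction per well, compare treated wells with vehicle as usual, and report that the combination kills this culture under the stated conditions.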